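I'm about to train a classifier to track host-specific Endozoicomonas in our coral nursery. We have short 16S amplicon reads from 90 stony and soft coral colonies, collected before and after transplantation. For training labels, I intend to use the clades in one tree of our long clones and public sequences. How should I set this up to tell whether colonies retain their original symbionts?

Fix the labels first, because divergent 16S copies can make one Endozoicomonas strain resemble several symbionts. Using positions that distinguish copies within complete genomes, type both your clones and the public sequences. Keep one type per analysis, expecting to set aside roughly a third.

Build parsimony, likelihood, and Bayesian trees. Around two-thirds of splits may conflict, so train only on clades all three share.

Remove reads of other types, flag those missing the diagnostic positions, and apply a naive Bayesian classifier at 80% confidence. Unassigned reads need not indicate new symbionts.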